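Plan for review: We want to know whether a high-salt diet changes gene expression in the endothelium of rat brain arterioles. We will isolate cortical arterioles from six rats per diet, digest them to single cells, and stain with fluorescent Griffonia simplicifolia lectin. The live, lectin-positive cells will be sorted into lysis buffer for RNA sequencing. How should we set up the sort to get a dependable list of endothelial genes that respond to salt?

Review: Change the sort marker to CD31, or you may sequence smooth muscle. Although this lectin is a usual endothelial marker in mouse brain, it labels smooth muscle and misses endothelium in rat brain arterioles digested with Liberase TM and trypsin and stained in EDTA buffer. No downstream analysis could recover cells that went to waste.

Results differ between labs, so run a pilot on your own digest. Stain one aliquot with lectin, anti-CD31 and anti-CD11b in separate colours, with single-stain controls. Gate on live single cells and exclude the CD11b-positive microglia and macrophages.

If lectin and CD31 mark separate populations, the lectin-positive cells are probably smooth muscle. Confirm that by qRT-PCR for Acta2 and Myh11 on sorted cells before naming them. Substantial double staining means the lectin binds your endothelium, but it is a valid sort marker only if it also spares the other cells.

For the diet comparison, collect live, single, CD31-positive, CD11b-negative cells and make the libraries from those.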